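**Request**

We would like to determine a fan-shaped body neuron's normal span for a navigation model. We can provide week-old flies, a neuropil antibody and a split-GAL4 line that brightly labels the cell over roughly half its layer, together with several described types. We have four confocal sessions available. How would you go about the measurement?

**Reply**

Using only that stock would mean viewing every neuron through something it has lived with. Measuring aids can alter living subjects, uniformly enough to escape notice. Excess metal added to track bacterial isotope export, for instance, can itself slow the isotope's release.

Your driver could be such an aid. Sparse evidence indicates that a split-GAL4 line can shorten arbors, perhaps by toxicity, so even consistent, bright examples could make your model underconnected.

Use two sessions to compare the described types in this line and others, watching for shortening across types. Use the other two for your target under a driver sharing neither hemidriver, with the same reporter and protocol. Measure arbor width against counterstained layer width, and model half coverage only if that independent driver shows it too.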